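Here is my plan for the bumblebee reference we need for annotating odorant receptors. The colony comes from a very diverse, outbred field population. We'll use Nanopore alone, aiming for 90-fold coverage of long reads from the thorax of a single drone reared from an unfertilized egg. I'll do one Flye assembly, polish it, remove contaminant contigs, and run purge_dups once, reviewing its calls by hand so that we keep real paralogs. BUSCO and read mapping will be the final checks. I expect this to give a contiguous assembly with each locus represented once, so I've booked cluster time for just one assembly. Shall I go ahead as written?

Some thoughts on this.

What usually stops an outbred insect from assembling with each locus represented once? Its two haplotypes differ enough to assemble separately. Does that apply here? I don't think so. A drone from an unfertilized egg is haploid. He carries one version of each locus, however diverse the field population is.

Could he be a diploid male? Bumblebees do produce them, but they come from fertilized eggs. His stated origin rules that out. What about extra genome copies in the flight muscle? Those are copies of the same haplotype, so they add no alleles.

Is one thorax enough? I expect so. A bumblebee is large, and its genome is only a few hundred megabases. Muscle will contribute mitochondrial reads, but 90-fold coverage leaves a comfortable margin. Using the thorax also avoids most gut microbes, and the plan removes contaminants anyway.

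What about the odorant receptors themselves? Many sit in tandem arrays, so I ask whether Flye might collapse them. Long reads at this depth should separate most copies, and read mapping should expose a collapse as raised depth. Could purge_dups discard real paralogs? It could, since a haploid assembly has no true haplotigs to remove. But the manual review covers that risk. I would expect to accept few of its calls, if any.

Could Nanopore errors make intact receptors look like pseudogenes? An occasional homopolymer indel may survive. With current chemistry, deep coverage and polishing, I expect few. They would affect individual gene models and would not call for another assembly.

Does anything here justify more cluster time? I see nothing that does. I am fairly confident you will get a contiguous assembly with each locus represented once, apart from difficult repeats such as satellites. Yes, go ahead as written.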